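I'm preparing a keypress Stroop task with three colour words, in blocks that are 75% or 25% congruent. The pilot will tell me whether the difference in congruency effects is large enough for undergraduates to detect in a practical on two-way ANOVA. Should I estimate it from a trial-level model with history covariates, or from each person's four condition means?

Your contrast collects anything that differs between blocks, and a stray contribution can masquerade as the thing of interest. Nucleic acids in lysate likewise mimic binding in fluorescence anisotropy, probably by slowing the probe through viscosity.

Here, a word can retrieve its last response, even from several trials back. Helpful matches favour congruent trials in mostly congruent blocks, imitating control despite previous-trial adjustment. Labs disagree on how much this explains, so anyone claiming a mechanism should check by coding those matches.

But that only misleads when you attribute the effect to something. Your students need a detectable interaction, whatever produces it. Use the four means, and calculate power from the unadjusted interaction and its spread across people.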